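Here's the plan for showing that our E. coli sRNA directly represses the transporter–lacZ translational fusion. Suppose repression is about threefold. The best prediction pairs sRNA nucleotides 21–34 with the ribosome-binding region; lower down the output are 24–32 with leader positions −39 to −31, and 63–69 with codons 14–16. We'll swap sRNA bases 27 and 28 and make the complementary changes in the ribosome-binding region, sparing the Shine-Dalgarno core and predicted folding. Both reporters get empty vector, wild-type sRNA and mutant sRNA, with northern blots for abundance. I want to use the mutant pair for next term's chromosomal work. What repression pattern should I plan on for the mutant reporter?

The textbook expectation is that either mutation alone weakens repression and that combining them restores it. This assumes that sRNA bases 27 and 28 act at only one place on the message. Preserving the Shine-Dalgarno core and folding makes a dead reporter less likely, and the northern blots will expose an unstable mutant sRNA, but neither tests that assumption.

The prediction involving nucleotides 63 to 69 is short and uses a region untouched by the swap. If functional, it would give similar background repression with both sRNAs, and it is the lesser concern. The pairing of nucleotides 24 to 32 is different, because it uses the same stretch as the main prediction and has bases 27 and 28 near its centre. An accessible seed can bind two sites on one leader, and a lower ranking does not exclude this. Positions −39 to −31 lie outside the core ribosome footprint, but pairing there can still repress by covering a standby site or translational enhancer, or by promoting decay.

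If both sites work, the sRNA swap disrupts both, while the reporter change compensates at only one. Wild-type sRNA could then still repress the mutant reporter through the intact upstream site, and mutant sRNA would repress it only through the ribosome-binding region. With just threefold repression available, those two partial effects could be indistinguishable, even though the regulation is direct.

The safer pattern to plan on is therefore residual repression by wild-type sRNA and possibly incomplete rescue by mutant sRNA, rather than a clean specificity switch. This is a substantial risk rather than a certainty, since the upstream site is only predicted. Add reporters with the compensatory changes at the upstream site alone and at both sites, and choose the chromosomal pair after that comparison. If the upstream site contributes, the doubly compensated reporter should give the clean switch.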